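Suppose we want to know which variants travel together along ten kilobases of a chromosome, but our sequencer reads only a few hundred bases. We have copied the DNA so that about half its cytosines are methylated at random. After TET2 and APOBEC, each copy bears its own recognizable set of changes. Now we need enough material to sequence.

Remember to use 5-methyl-dCTP twice: once to write the pattern, and again to amplify it. Ordinary PCR seems the natural choice, yet these long converted molecules may scarcely amplify until the methylated nucleotide is included. It pairs with G, so the information stays put. Begin with 100 micromolar each of methylated and ordinary dCTP, 200 micromolar of each other nucleotide, and a long-range polymerase tolerating both uracil and the additive. The evidence is slim and the mechanism unknown, so compare reactions with and without it on a gel.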